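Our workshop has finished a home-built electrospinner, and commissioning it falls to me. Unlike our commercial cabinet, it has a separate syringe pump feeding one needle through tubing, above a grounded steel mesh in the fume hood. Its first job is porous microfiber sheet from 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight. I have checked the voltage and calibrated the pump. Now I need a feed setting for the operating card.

I must carry the sweep through to 150 mL/h, using 1, 10, 30, 60 and 100 on the way. Stopping at the first sputtering would hide the recovery this solution can make at 100–150 mL/h. There the cone disappears into the needle, which I must not read as failure. The jet should steady and lay down porous, beadless fibers, more even than those from 1 mL/h. Nobody has established that range on this rig, so I will watch for pump stalling, repeat the best run and check micrographs before writing the card.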